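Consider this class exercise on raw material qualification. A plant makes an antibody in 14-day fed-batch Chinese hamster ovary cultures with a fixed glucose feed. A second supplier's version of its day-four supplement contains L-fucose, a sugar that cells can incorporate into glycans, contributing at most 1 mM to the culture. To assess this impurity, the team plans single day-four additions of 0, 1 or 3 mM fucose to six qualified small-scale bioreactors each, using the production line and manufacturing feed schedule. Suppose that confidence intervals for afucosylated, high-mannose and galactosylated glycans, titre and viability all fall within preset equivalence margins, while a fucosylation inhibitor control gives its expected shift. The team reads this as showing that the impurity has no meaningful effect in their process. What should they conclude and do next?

The first thing to ask is whether the cells meet the test fucose as they would meet the impurity. It enters once, on day four, and is then diluted by feeds and partly consumed while much of the antibody is still to be made. A single addition could understate a continuous exposure, but your supplement is itself given on day four. The spike follows the same course, at the maximum expected level and at three times that level.

Next, the sugar enters cells and is converted through the salvage pathway to GDP-fucose, joining the pool they normally make from glucose. Its effect could depend on the clone or its glucose supply, which would matter in a convenient substitute culture. Here the team uses the production line, the manufacturing feeds and qualified bioreactors, so that objection falls away.

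In the Golgi, extra GDP-fucose could reduce afucosylated antibody. These cells are known to fucosylate most of their antibody already, so there may be little room for change. That would be a real reason for the impurity to be harmless in this process. Small changes in afucosylation can still matter for effector function, but the team measures that fraction directly against a preset margin. Measuring high-mannose glycans separately also helps distinguish forms that lack fucose because processing stopped early. Unused free fucose should wash away in purification.

Could the flat result merely reflect an insensitive experiment? The inhibitor pushes fucosylation in the opposite direction and does not prove that added fucose was taken up, but it shows that the culture and assay can register a shift. Poor uptake would apply equally to the impurity. Excessive noise would have widened the intervals beyond the margins, yet all fall inside them.

I would accept the team's reading with considerable confidence. Up to 1 mM fucose on day four has no meaningful effect on the measured glycans, titre or viability in this process, with support up to 3 mM. They should document the fucose question as closed and continue the normal supplier qualification.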